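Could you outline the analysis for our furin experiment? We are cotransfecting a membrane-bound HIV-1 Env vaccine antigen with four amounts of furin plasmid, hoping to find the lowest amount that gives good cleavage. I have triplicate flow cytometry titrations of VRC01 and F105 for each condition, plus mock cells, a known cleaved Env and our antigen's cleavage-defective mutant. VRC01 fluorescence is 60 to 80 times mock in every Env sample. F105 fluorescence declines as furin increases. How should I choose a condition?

Rank the conditions by their background-corrected VRC01/F105 ratio, which is the standard screen and suits your data.

That ratio becomes misleading when the CD4 binding site is shielded, for instance by the glycan at position 197. Both antibodies may then stain near background even on plentiful, cleaved Env, and expression has to be measured at another epitope. Your VRC01 signal is at least 60 times mock throughout, so the site is plainly accessible and you need no additional antibody panel.

1. Gate live single cells in the same way for all samples, and export the median fluorescence.
2. Choose an antibody concentration near the plateau of the titrations, using the cleavage-defective mutant to judge F105. Keep it fixed across conditions.
3. For each replicate, calculate R = (VRC01 on Env cells − VRC01 on mock) / (F105 on Env cells − F105 on mock). If F105 is indistinguishable from mock, use its detection limit as the denominator and report a lower bound.
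4. Calculate R for both controls. The cleaved reference should score high and the mutant low, because uncleaved Env generally exposes the F105 epitope. Use these as your benchmarks, since no cutoff applies everywhere.
5. Plot R against the amount of furin plasmid, showing all replicates. Take the smallest amount at which R levels off or F105 reaches background, and check that it lies toward the cleaved reference.
6. Verify that condition by immunoprecipitating Env from the plasma membrane fraction with an antibody that recognizes both forms. VRC01 should serve here. Blot it beside the mutant and look for gp120 with little gp160. This is worth doing because F105 reports conformation, which is only an indirect sign of processing.

If the blot agrees, use that amount of furin in your subsequent transfections.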